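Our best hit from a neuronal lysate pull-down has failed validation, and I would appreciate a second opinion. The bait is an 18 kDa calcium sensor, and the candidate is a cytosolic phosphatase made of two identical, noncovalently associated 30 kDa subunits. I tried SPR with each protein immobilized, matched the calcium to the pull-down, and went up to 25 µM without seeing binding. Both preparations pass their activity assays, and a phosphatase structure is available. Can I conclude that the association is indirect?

Not yet, because your sensor may bind only a free phosphatase subunit. Lysate can contain these, but concentrated pure protein is mostly paired, which hides the contact surface however you arrange the assay. Separate the pair on the chip and measure again.

1. If you have spare lysate, size-fractionate it untreated and find the phosphatase by mass spectrometry. A pool near 30 kDa would suggest that free subunits were present.

2. Prepare a low-density phosphatase surface by gentle amine coupling, aiming for one tether per dimer. Note how much is immobilized.

3. Run 0.05 to 25 µM sensor over it, avoiding acid regeneration, to confirm the intact negative alongside your reverse run.

4. Inject 10 mM glycine, pH 3, for 30 to 60 seconds and return to running buffer. Lower the pH toward 2 as needed, stopping at the gentlest treatment that works.

5. Confirm that the immobilized response plateaus at half its starting value. Your interpretation depends on this step. If less is lost, dimers may have survived, been tethered twice or come apart during coupling.

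6. Repeat the sensor titration. One site per subunit gives Rmax = remaining response × 18/30, so 250 RU remaining would predict 150 RU.

7. Exclude acid-induced stickiness by showing that unrelated analytes ignore this surface and that the sensor ignores an unrelated acid-treated protein. For independent support, flow phosphatase peptides of 15 to 20 residues, from within and outside the interface, over immobilized sensor. Start at 20 µM and titrate any binders.

Retain the phosphatase as a monomer binder if the response is specific and concentration-dependent. Drop it if verified monomer is also negative, and leave the question open if you cannot verify dissociation.

This behavior is documented for just one pair of proteins, so its frequency is unknown. The test is unsuitable if your subunits unfold irreversibly, and native folding and relevance in neurons would need separate experiments.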